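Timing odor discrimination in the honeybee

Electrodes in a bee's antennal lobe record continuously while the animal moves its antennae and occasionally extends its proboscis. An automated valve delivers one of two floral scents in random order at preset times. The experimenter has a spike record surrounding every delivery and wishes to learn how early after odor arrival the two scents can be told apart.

Align the records to odor arrival, decode scent in successive past-only bins on held-out trials, and report the first bin that beats a label-permutation threshold corrected for multiple bins.

Alignment can mislead when one looks backward from an action the animal timed itself, because selecting on the action lets a signal's slow memory pass for foresight. In this experiment the valve fixes the timing, scent is randomized, and the activity of interest follows delivery. No such selection occurs, so the onset can be read as the latency of detectable odor information.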